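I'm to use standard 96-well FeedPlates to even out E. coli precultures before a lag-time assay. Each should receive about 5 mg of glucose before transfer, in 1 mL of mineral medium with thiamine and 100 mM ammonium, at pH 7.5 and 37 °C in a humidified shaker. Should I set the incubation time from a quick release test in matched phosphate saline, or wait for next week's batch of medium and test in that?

People usually fret about wells drying out, but the humidified shaker should keep that small. The real difference between my options is that one uses an imitation of the working liquid. Matching the forces known to drive a process leaves out any chemistry between the device and the remaining ingredients.

The saline lacks ammonium, which from about 20 mM upward roughly halves the glucose measurable from this matrix, possibly through a reaction inside it. Saline would tell me that an overnight incubation supplies 5 mg, when the medium needs closer to two days. I'd transfer precultures that had received about half their ration.

I'll wait for the medium. With no cells added, I'll sample three separate wells at each of several times out to 60 hours, correcting volumes by weight. The fitted line should come out near 0.093 mg/h with a 0.9 mg intercept, putting transfer around 44 hours, but I'll set the time from my own fit.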